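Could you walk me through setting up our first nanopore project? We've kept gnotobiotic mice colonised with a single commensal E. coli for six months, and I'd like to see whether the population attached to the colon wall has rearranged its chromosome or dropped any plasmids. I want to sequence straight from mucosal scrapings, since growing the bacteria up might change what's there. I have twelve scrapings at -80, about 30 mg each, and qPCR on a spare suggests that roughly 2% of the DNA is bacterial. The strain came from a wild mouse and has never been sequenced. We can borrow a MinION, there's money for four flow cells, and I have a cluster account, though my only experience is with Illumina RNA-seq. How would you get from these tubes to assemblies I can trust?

First close a reference from the cultured inoculum (or a faecal isolate), using 60× coverage, Flye and Medaka. Rapid barcoding preserves small plasmids, and outsourcing this is cheap.

At 2% bacterial DNA, three scrapings per flow cell gives roughly 10 to 20× each, enough for dominant rearrangements but not trustworthy assemblies. Trial saponin/DNase host depletion on spare material, checking recovery by qPCR, since frozen bacteria may lyse too. If losses are heavy, use adaptive sampling to reject mouse reads.

Extract gently, use native ligation barcoding, and pilot one flow cell, basecalling with a 6-methyladenine model. Map to mouse and reference together with minimap2, call rearrangements with Sniffles2, and compare plasmid with chromosome depth. Unmapped reads include mouse repeats that can assemble into false plasmids, so add only those with E. coli's Dam methylation at GATC to your bacterial reads. Assemble samples exceeding 40× with Flye, then confirm new junctions by PCR and plasmid losses by qPCR.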